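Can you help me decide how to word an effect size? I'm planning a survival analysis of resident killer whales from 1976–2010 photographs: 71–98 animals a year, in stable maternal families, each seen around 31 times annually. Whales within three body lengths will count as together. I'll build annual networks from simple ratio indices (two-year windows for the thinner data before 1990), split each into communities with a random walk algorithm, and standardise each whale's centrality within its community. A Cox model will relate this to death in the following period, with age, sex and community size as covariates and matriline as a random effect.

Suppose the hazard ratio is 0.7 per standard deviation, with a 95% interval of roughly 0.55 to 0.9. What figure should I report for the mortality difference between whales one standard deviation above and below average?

Let's put the two whales on the board, one at −1 and one at +1. They are two standard deviations apart, and the Cox model is linear in log hazard, so we square the ratio: 0.7 × 0.7 = 0.49. Squaring the limits gives about 0.30 to 0.81.

Before wording that, we should ask what else differs between them. Each is scored against its own community, so an accident of sampling that moves a boundary could change its score. To manufacture this effect, though, those errors would have to be common and track impending death. With about 31 sightings a year and stable maternal families, the main groupings should be well supported. Occasional misassignments are more likely to blur the association than create it. Standardising within communities, with size and matriline in the model, also deals with the obvious differences between groups.

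What about unequal opportunity to be seen? A whale that dies partway through a window gets artificially low association indices, because its companions go on being photographed. That error wouldn't cancel, particularly in the two-year windows. But we are predicting death in the following period, so the whales at risk have survived the window that supplied their scores. Provided the periods don't overlap, this route is closed. An ailing whale could still withdraw before dying, which is a reason to word the result as an association.

We can therefore report: "Whales one standard deviation above their community's mean centrality had an estimated 51% lower mortality hazard than whales one standard deviation below it (hazard ratio 0.49, 95% interval approximately 0.30–0.81), accounting for age, sex, community size and matriline." Equivalently, the less central whales had about twice the hazard, with an interval of roughly 1.2 to 3.3.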